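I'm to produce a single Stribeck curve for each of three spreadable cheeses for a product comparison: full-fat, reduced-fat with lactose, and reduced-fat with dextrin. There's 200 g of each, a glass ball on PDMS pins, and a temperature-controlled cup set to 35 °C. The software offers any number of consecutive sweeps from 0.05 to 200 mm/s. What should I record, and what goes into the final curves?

Fat softening differently from run to run would be anyone's first thought, but the controlled cup keeps temperature constant.

What I need to think about is that offer of unlimited sweeps. Collecting more readings only improves an estimate if taking them leaves the thing alone. Otherwise I'm steadily replacing my sample with something that the instrument made.

These are emulsions, and sliding seems to break them, probably smearing fat into a lasting layer. I'd expect the peaks of the full-fat and lactose spreads to sink more than the dextrin one's, though there's no standard correction. Pooling would understate friction unevenly and could blur the comparison that I'm meant to deliver.

So I'll replicate by reloading: five fresh aliquots of each, the same rest every time, no running-in, three ascending sweeps. The final curve will be the mean of the five first sweeps, with their standard deviation. I'll compare at the boundary peak and at 10 and 100 mm/s, chosen now. Second and third sweeps will be averaged separately in another panel, alongside each aliquot's peak loss, (μ₁ − μ₃)/μ₁, to show which spreads hold together under shear.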